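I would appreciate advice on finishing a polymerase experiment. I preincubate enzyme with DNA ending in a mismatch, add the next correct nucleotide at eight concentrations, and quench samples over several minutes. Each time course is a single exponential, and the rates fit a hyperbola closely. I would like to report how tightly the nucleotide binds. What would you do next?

Call your present midpoint Km, and measure binding separately. Despite slow chemistry and an excellent fit, that midpoint may be several times the net Kd, even tenfold or more. One explanation, inferred from just one enzyme and mismatch, is that a second nucleotide binds loosely and hastens incorporation.

First, attach a conformational fluorophore that leaves activity and fidelity intact. Using excess dideoxy-terminated DNA, titrate upward from far below Km. Correct for dilution and inner-filter effects to obtain the net Kd. This comparison matters most.

Next, hold free magnesium constant and fit stopped-flow rates against nucleotide concentration N with kobs = kclose·N/(Kground + N) + kopen. Verify kopen by trapping released nucleotide with excess unlabelled enzyme on extendable DNA. Your titration should agree with Kground/(1 + kclose/kopen).

Then repeat the stopped-flow work with your normal primer, since blocking it can change binding. Fit everything globally alongside matched quench data. If a gap survives, test a nucleotide-activated branch, check its confidence contours, and calculate its flux. List Kground, net Kd and Km individually, naming the primer.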